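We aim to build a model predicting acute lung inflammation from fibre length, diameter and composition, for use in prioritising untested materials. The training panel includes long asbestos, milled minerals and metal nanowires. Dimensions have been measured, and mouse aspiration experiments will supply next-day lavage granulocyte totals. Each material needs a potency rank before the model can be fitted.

Training ranks will draw on histology alongside lavage. Badly congested lungs may retain their granulocytes, so counts alone could teach the model that long mineral fibres are mild.

For every material and vehicle, identically treated companion mice will provide unlavaged lungs at the same time point. All lobes will be scored under code for infiltrates, interstitial thickening and early granulomas. Concordant ranks will enter the fit. Materials with severe pathology but unremarkable counts will be marked unresolved and never labelled weak. Because this bias is poorly characterised, we will tabulate disagreements without rescaling any counts.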